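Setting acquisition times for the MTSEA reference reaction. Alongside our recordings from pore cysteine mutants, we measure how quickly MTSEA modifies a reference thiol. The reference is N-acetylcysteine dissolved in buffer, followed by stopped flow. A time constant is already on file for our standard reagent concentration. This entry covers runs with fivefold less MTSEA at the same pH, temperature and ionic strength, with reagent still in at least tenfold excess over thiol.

Inside a channel, modification can approach a maximum rate, apparently because reagent waits for a slow movement that uncovers the cysteine. Dilution then slows it less than expected. This reference is a small molecule free in solution, with no protein to conceal its thiol, so ordinary bimolecular kinetics apply.

1. Calculate k = 1/(τC) from the filed time constant τ and the MTSEA concentration C after mixing. This apparent rate constant carries over because the buffer conditions, and therefore the ionization of both reactants, are unchanged.
2. Multiply the filed time constant by five. With reagent in excess, the observed rate is proportional to its concentration.
3. Dissolve MTSEA just before use. It hydrolyzes in buffer, and an aged solution would make the reaction look too slow.
4. Record for five of the new time constants. This captures about 99% of the change and defines the endpoint.
5. Fit a single exponential and divide the observed rate by C. The excess keeps reagent concentration nearly constant, so this gives the second-order constant to report for that pH.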